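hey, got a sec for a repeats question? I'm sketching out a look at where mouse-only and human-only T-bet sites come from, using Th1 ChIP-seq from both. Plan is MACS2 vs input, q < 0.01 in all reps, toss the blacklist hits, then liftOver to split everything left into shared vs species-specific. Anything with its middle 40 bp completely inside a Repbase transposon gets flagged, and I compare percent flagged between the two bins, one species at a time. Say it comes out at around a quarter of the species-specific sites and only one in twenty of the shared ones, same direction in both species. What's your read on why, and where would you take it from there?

I'd first wonder about location, since shared sites may favour transposon-poor promoters while species-specific ones sit further out. But even if promoter sites had no transposons and every specific site were distal, 80% of shared sites would have to be at promoters to give a fivefold gap. T-bet binds plenty of enhancers, so that probably explains only part of it.

There's also liftOver: an element inserted after the mouse-human split has no orthologue, so any site within it must land in the specific bin. That is largely the mechanism you're after, with new sequence bringing new sites. It doesn't show that T-bet prefers transposons, though, as they make up roughly 40 to 50% of these genomes.

My read is that transposons have supplied a sizeable minority of species-specific sites in each lineage, while shared sites mostly occupy older, constrained sequence. Next I'd split the specific sites into those with no orthologue and those that align but are unbound, and check whether the flagged elements are lineage-specific. Then test individual families against random regions matched for mappability and gene distance, look for T-box motifs in the enriched families' consensus sequences, and ask whether nearby genes show species-specific Th1 expression.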